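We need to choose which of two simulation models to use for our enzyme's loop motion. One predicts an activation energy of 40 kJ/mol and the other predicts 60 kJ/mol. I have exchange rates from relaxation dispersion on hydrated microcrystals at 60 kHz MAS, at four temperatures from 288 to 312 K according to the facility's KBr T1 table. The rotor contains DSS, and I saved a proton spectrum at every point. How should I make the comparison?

Rebuild the temperature axis from independent readings before choosing a model. In this range, KBr T1 can make a span look half again as wide as it is, even when it reproduces the set-point steps. That would turn a true 60 kJ/mol into about 40 and select the wrong model.

1. In your saved spectra, measure water against DSS in ppm and calculate T ≈ 96.9(7.83 − δ) in kelvin. If additive hydroxyls obscure water, run sealed neat methanol and insert its ppm peak separation into T = 409.0 − 36.54Δ − 21.85Δ².
2. Remeasure KBr at your spinning rate and gas flows, taking both T1 and shift. Apply T = T_ref − (δ − δ_ref)/0.025 with drift correction and a known slow-spinning reference. These two readings can be around 10 K apart.
3. Examine offsets and spans separately. Accept the proton temperatures if another method reproduces their span within 1–2 K, leaving any outlier out.
4. Fit ln k against 1/T and multiply the slope by −R. If no thermometers agree, calculate a barrier on each scale, and choose a model only if all favor it.

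Findings differ among facilities, so let this comparison show whether your table holds.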